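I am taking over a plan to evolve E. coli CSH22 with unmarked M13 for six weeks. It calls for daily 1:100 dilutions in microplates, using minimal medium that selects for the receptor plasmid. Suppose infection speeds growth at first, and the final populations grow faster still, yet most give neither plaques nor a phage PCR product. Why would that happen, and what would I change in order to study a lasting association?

Those populations would have lost the phage, which can happen in most lines when no fresh hosts come in. Their speed would be no contradiction, since bacteria evolve faster growth unaided. Nor would the medium have protected me. Keeping the plasmid ensures neither a functional receptor nor infection.

Why the residents fail to sustain M13 is unsettled. Daughters that inherit no phage might build up, or resistant mutants might spread. I could challenge PCR-negative colonies with the original phage to see whether mine are resistant.

Fortunately, the remedy works in this setup without my knowing the cause. Each day's well gets 196 µl of medium, 2 µl of yesterday's culture and 2 µl of overnight uninfected ancestor prediluted 1:100. Those roughly 1% newcomers add gene flow and horizontal transmission, so the controls must get them too.

I would restart from phage-positive stock on that schedule, freeze samples regularly, and spot every line's filtrate on ancestral lawns, checking negatives by PCR.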